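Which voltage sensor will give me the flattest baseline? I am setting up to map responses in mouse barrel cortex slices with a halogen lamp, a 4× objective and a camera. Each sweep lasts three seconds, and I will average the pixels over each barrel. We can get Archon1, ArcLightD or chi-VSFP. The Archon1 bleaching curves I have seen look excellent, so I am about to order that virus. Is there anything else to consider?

Choose by measuring drift on your own rig. Those curves describe single cells under strong red lasers. A lamp excites Archon1 weakly, and a barrel average includes background fluorescence, whose fading may dominate. Archon1 could be your dimmest option and fade the most, so budget for several percent per sweep, against roughly one or two for the others. The evidence is thin and the cause untested. For each candidate, record unstimulated sweeps with your real illumination and duration, then compare 100 × (F_start − F_end) / F_start before filtering, alongside resting brightness.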